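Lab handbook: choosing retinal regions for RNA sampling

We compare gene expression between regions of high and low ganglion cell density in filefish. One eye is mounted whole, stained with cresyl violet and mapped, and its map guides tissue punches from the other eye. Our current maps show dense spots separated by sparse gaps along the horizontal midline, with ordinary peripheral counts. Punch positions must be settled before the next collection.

Most people would punch the spots and gaps as mapped, but both may belong to one dense streak.

1. Compare midline staining with the periphery first. Clinging vitreous can weaken central staining and hide half or more of the cells while peripheral counts stay normal.
2. Mark faint areas as missing data, because truly sparse tissue still has well-stained cells.
3. If the midline is faint, map another retina after gently clearing all vitreous. Extra counting cannot reveal unstained cells.
4. Punch gaps as sparse tissue only if they recur in clean, evenly stained mounts, since a repeated dissection fault also gives repeatable gaps.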